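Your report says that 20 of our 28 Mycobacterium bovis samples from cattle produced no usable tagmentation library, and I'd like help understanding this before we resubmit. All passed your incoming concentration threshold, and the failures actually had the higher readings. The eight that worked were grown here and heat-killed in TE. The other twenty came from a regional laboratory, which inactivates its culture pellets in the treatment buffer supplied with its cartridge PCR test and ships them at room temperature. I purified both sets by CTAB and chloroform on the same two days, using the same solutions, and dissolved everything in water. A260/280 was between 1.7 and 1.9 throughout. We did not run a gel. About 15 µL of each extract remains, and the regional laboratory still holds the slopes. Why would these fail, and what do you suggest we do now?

The likeliest cause is the regional laboratory's treatment buffer. If it is Xpert Sample Reagent, it can leave extracts that fail library preparation even after CTAB purification. Its sodium hydroxide may have damaged the DNA during shipping, but the mechanism is uncertain, since some alkaline lysis kits give good libraries. Degraded DNA and RNA absorb strongly, so absorbance readings can still look excellent.

I suggest the following:

1. Ask which buffer they use and how long the pellets sat in it.
2. Run a PCR for a mycobacterial target of about 600 bp on several failed and successful extracts. A blank confined to the failures points to damage or inhibition, although a band doesn't guarantee a library. Also measure 2 µL by both Qubit dsDNA and absorbance. A much larger shortfall on Qubit in the failures supports denaturation or degradation, although Qubit also responds somewhat to single strands.
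3. If the cause remains unclear, run a genomic TapeStation to check for fragmentation, and spike failed extract into good DNA before tagmentation to test for inhibitors. Inhibition is less likely, and a bead clean-up should remove it.
4. Request fresh growth from the slopes now, since any subculturing takes weeks. Ask for a generous loopful in TE, heat-killed by their validated procedure, with no treatment buffer. Extract as before and send two or three first, ideally PCR-positive and with at least 100 ng each by Qubit.

Please keep the remaining extracts frozen. If a slope proves unrecoverable, a library method designed for single-stranded DNA may rescue that sample. The eight successful samples need no repeating.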